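Look at certain yeast mutants after a long meiotic arrest, and you might declare their chromosome pairing nearly normal. You would be wrong. They make few DNA breaks and ordinarily build little pairing structure, but during the wait they catch up, probably because breaks continue to form. Extra time can disguise a severe impediment as a slight one.

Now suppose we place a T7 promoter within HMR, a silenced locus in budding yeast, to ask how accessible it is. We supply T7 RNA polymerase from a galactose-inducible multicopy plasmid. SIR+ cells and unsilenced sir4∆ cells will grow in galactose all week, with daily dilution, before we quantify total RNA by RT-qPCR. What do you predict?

Once again, we have given an impeded process ample time before inspecting it. The week in galactose stands in for the arrest, and the silenced strain for the struggling mutant. Thousands of polymerase molecules may exploit rare openings in the chromatin, although that explanation is unproven. We would find a difference of only two- or threefold, and announce that silenced DNA is quite accessible.

Yet two hours after induction, repression is about 200-fold. The barrier is strong initially and leaks under sustained exposure. To see its strength, grow your cells in 2% raffinose, avoiding glucose, which delays induction. At OD600 0.7, add galactose to 2%. Freeze samples at 0, 0.5, 1, 2, 4 and 8 hours, and use the two-hour ratio once you have confirmed that sir4∆ is well induced and SIR+ has scarcely moved.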